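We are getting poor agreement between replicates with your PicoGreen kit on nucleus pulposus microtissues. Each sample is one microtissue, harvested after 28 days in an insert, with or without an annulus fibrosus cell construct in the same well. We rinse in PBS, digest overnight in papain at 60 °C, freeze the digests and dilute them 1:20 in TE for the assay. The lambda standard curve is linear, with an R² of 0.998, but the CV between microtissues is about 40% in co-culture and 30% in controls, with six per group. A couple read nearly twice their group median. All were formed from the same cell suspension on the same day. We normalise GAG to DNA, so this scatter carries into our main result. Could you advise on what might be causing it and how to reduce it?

The likeliest cause is variation in the microtissues or their digestion, which the lambda curve cannot reveal. Re-assay fresh dilutions in triplicate at 1:20 and 1:80, with and without a DNA spike.

1. If differences persist, suspect unequal cell numbers or fused microtissues, especially if GAG tracks DNA. Remix the suspension frequently while dispensing and photograph each microtissue before harvest.
2. If repeat aliquots disagree, suspect incomplete digestion or mixing. Use 125 µg/mL papain with fresh cysteine and EDTA, agitate until no fragments remain, and vortex after thawing.
3. If corrected dilutions disagree or spike recovery falls outside 80 to 120%, suspect matrix interference. Dilute further and match the papain buffer in your standards.

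If unexplained high readings occur only in co-culture, annulus cells may have reached those microtissues and added DNA. Inserts can let cells across over weeks, though not in every setup, so check with stably labelled annulus cells next run.

If scatter remains, pool three or four microtissues per sample. Measure GAG and DNA from the same digest, and also report GAG per microtissue.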